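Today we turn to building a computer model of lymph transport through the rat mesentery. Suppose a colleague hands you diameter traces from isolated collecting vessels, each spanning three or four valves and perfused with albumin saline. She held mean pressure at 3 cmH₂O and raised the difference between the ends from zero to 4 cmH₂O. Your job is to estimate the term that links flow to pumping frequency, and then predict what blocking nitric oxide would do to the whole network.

These traces arise from a pressure difference driving fluid through pipettes and vessel in series. Flow is Q = ΔP/(pipette resistance + vessel resistance), and wall shear is 32μQ/(πD³), where μ is viscosity and D is internal diameter. A longer vessel therefore feels less shear at the same gradient. That is the likely reason healthy segments like hers rarely slow down. Fit her traces, and you may wrongly conclude that flow hardly matters.

So ask her for two-valve segments, most of which do slow, to roughly half their resting frequency. Have her run inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each, before and after 20–30 minutes in 100 µM L-NAME. Fit your native and blocked terms to those recordings.

She can also make most long segments respond by adding 1 mM L-arginine to the lumen, but those data describe enhanced signalling. Arginine often outcompetes L-NAME, so blockade belongs in separate, unsupplemented vessels.

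Remember that the shear explanation is an inference from sparse evidence. Measure flow on her rig before building it into your model.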